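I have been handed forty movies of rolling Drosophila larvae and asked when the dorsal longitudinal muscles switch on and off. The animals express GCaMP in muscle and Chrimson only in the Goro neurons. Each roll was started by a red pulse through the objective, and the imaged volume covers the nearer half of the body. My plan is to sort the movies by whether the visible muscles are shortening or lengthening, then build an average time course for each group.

Movies like these arise as a contraction wave circles the body, with muscles shortening into the C-bend and relaxing as they leave it. A volume covering half the animal catches one of those phases.

Should I expect one group to be nearly empty? That becomes a risk when light through the objective excites nociceptors. Larvae roll toward the stimulated side, so the muscles facing the lens are usually contracting. Here, though, Chrimson is only in Goro, downstream of the nociceptors. The red pulse issues the command to roll without supplying a sensory cue on one side, and this trigger is known to give both views. I have no reason to request a different cross or a much larger collection.

I will sort the movies as planned and report the counts. Activity will require both brightening and shortening. I will align each roll with phase = (t − t0)/T, taking t0 as the moment a middle segment's ventral midline is centered and T as the time until it returns. Onsets will come from the shortening group and relaxation timing from the lengthening group.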